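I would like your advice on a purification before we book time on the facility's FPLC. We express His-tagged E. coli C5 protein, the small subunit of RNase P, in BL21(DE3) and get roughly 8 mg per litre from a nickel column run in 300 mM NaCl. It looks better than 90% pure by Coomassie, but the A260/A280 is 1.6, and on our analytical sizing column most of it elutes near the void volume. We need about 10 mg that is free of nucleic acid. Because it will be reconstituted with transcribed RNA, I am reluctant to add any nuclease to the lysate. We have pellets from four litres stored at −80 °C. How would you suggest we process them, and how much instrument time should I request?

I would run the nickel step in urea and high salt, then use cation exchange, and request two days on the FPLC. C5 is very basic and is carrying cellular RNA, which explains both the ratio and the void peak. It refolds readily, so you can strip it without nuclease.

Process one litre first. If your 8 mg came from A280, RNA will have inflated it considerably, so check it against standards on a gel. Sonicate in about 30 mL of 50 mM Tris pH 8, 1 M NaCl and 10 mM imidazole with protease inhibitor. Add fresh urea to 7 M, clarify, and bind to 2 to 3 mL of nickel resin. Wash by gravity with at least 20 column volumes of the same urea and salt buffer containing 20 mM imidazole, until A260 reaches baseline. Lower the NaCl to 200 mM, then elute with 300 mM imidazole. Keep urea solutions unheated to limit carbamylation.

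Dilute threefold into 50 mM HEPES pH 7, 6 M urea and 100 mM NaCl, load a 5 mL SP Sepharose column, and run a gradient to 1 M NaCl over 20 column volumes. Free RNA flows through while C5 binds. Pool fractions with an A260/A280 of about 0.7 or below, then dialyse into buffer with 500 mM NaCl and no urea, using a 3.5 kDa membrane. Stay below about 1 mg/mL while refolding, and repeat the analytical sizing at that salt concentration.

If the ratio stays high, add neutralized polyethyleneimine to about 0.1% to the next lysate in 1 M NaCl and spin out the nucleic acid. Precipitate the protein with ammonium sulfate to remove excess polymer before the nickel step.

Book the two days about a week apart, one for the pilot and one for the remaining three litres. That allows time to clean the system with 0.5 M NaOH, since shared instruments often carry RNase. Before reconstituting, incubate some protein with your transcript for an hour at 37 °C and check it on a denaturing gel.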